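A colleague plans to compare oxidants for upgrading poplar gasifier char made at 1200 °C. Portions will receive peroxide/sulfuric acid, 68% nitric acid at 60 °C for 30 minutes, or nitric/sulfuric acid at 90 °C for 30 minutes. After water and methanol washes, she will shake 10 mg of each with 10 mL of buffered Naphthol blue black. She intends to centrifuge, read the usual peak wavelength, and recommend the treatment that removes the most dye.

The weak point is the single reading, which could reward a treatment for altering the dye's spectrum. Both her nitric acid treatment and her 90 °C mixed-acid treatment can yield char that displaces this dye's band to the red by around 35 nm. The instrument then measures the band's flank, and dissolved dye is counted as adsorbed. The same chars can brown the liquid in spite of her washes, biasing the result the other way. She cannot count on the errors cancelling, and a char-only blank corrects just the brown.

For each char, she should add a tube containing 10 mg in 10 mL of dye-free buffer and shake it alongside the tests. After centrifuging and confirming the pH, she should divide the solid-free liquid, add a known amount of dye to one part, and reserve the other as the blank. She should then record full spectra, subtract that blank from both the spiked liquid and the normal supernatant, and compare them with dye in buffer.

If every measurable band agrees in position and shape and the spike gives its expected concentration, her calculation stands. Percent adsorption is 100 × (ci − cf)/ci, with ci the initial concentration and cf the blank-corrected final concentration. That applies even to a tinted liquid that passes.

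If the pH has drifted, she should correct the buffering and repeat the check to see whether that helps. If a band remains altered or the spike misreads, she should give that char neither a percentage nor a rank. Should its uptake be essential, chromatography validated by spike recovery is the first thing to attempt.

If she simply needs a measurable mixed-acid char, she can cautiously combine 3 mL of 98% sulfuric acid and 1 mL of 68% nitric acid in an ice bath, add 1.0 g of char, and react at no more than 60 °C for at most 30 minutes. Like her peroxide treatment, this gives usable readings. The plan should go ahead once the extra tubes and scans are included.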